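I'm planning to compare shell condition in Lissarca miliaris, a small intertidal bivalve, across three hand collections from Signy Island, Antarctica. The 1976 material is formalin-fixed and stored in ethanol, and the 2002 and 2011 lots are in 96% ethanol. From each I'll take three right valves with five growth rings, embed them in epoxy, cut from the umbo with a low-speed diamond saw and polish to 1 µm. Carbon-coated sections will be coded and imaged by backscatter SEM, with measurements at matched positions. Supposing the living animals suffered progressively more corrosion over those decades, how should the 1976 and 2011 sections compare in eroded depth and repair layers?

Let's draw a valve in section, with the old umbo outside and the mantle-facing surface inside. In life, corrosion starts where the periostracum wears away, and the mantle responds by adding shell beneath the thinning patch. With five rings in every valve, we are comparing roughly equal exposure times.

Now we add the formalin. If unbuffered, it turns acidic and can etch aragonite, so could 1976 look as damaged as 2011? Storage would have to remove as much shell as the extra corrosion in life did. Prolonged acid storage could do that to such thin valves, but ordinary fixation followed by ethanol is more likely to leave superficial etching. We would also recognise serious attack, because it would pit the inner surface and young margin as well as the umbo. And a dead animal cannot deposit repair layers, so preservation might narrow our depth difference but cannot create repair.

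We should therefore expect deeper erosion in 2011, especially near the umbo, with thicker or more numerous repair layers beneath it. The 1976 sections should retain more original outer shell and show little repair, with 2002 in between. If the 1976 inner surfaces prove etched, we treat the depth difference as a minimum.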